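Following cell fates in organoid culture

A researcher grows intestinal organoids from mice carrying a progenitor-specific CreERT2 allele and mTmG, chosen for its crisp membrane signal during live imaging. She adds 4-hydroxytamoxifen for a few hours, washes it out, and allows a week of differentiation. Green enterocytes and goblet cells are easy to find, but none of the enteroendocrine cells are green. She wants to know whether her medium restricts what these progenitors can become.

Each green cell descends from a cell in which Cre excised a reporter cassette during a short window of activity. Fluorescence intensity reflects expression after that event and says nothing about how often it occurred. Two reporters at Rosa26 can differ over tenfold in excision frequency, and the fainter one may be the more efficient. If few founders switch, a real enteroendocrine branch may contain no marked cells.

Before blaming the medium, she should derive matched organoids with the same driver and a second reporter, such as R26R-EYFP, and pulse both sets together. In several independent preparations, she should measure recombined cells as a fraction of live cells by flow cytometry and calculate the ratio between reporters. She should then stain each set with anti-GFP, which also recognizes EYFP, and for chromogranin A. Double-positive cells divided by all labeled cells gives the enteroendocrine share. Vehicle controls reveal leak, and a second marker confirms any new fate.

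Evidence for any particular reporter ranking is narrow, so her own measurements must decide. Until then, the fate is undetected but remains possible.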